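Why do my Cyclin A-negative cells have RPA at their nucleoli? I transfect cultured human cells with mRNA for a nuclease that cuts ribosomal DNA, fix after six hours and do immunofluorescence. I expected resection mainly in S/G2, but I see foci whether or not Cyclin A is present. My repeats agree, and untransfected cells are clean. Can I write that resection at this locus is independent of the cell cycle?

So far you can write only that both populations accumulate RPA by six hours. With I-PpoI mRNA, the response in the first two hours belongs almost entirely to S/G2, and G1 joins from roughly four hours. Your repeats agree because they all sample after that point.

Collect cells at 0, 1, 2, 4 and 6 hours, and judge cell cycle control at 1 to 2 hours. First verify by γH2AX that both populations are similarly damaged by then. Score RPA within and around nucleoli against an inactive nuclease control, then graph the fraction of damaged cells that are positive in each population over time. Confirm resection by checking for RPA2 Ser4/Ser8 phosphorylation and a drop in foci after CtIP knockdown.

An early gap that later closes supports two statements: prompt resection is stage dependent, and G1 resects after extended nuclease exposure. One unproven explanation is that repaired sites keep being cut again.

These hours rest on only two human lines. In yours, use the earliest sample in which both populations are clearly damaged and S/G2 RPA exceeds background.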